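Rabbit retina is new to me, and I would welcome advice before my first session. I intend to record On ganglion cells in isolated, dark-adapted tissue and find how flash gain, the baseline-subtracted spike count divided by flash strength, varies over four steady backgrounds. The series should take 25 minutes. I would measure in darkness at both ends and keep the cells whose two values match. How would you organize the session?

In On parasol cells of isolated peripheral macaque retina, dark gain sits slightly below peak gain, and background exposure narrows that gap. Whether rabbit cells do likewise is unsettled, but if so, your rule could reject healthy recordings.

In fresh tissue, measure dark gain twice, 25 dark minutes apart, using two or three fixed flash strengths. Then measure on a reference background near 0.05 photoisomerizations per rod per second, run your series, and repeat reference and darkness. If nothing shifts beyond trial scatter, keep your rule. If only the post-light dark value shifts, first try collecting dark data beforehand and judging stability on the reference.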